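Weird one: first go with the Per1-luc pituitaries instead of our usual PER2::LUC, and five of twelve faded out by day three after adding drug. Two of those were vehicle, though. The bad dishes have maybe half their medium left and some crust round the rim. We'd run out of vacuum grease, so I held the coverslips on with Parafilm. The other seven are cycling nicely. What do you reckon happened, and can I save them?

They almost certainly dried out. Parafilm seals poorly over days at 37°C, and losing half the medium roughly doubles the osmolarity. The crust and failed vehicle dishes point away from the drug, and seven good traces suggest Per1-luc is fine.

Move the five into clean dishes with fresh, warm luciferin medium, since topping up with medium leaves the excess salt. Seal with borrowed grease or optical qPCR film on a dry rim. Survivors should resume cycling within two days; otherwise, cut replacements. Either way, exclude these five from this drug comparison.

Reseal the other seven today, keeping them warm and avoiding a medium change, which would reset them. Check their volumes too, as milder drying can alter rhythms. Next time, weigh a sealed spare before and after a night's incubation to catch leaks.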